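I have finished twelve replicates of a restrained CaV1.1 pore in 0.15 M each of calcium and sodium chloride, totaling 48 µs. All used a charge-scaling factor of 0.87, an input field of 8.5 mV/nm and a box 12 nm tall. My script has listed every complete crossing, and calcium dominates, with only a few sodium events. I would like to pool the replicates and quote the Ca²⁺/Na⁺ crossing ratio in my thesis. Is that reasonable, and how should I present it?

Yes, pool them. Crossing ratios can badly understate selectivity when the voltage is raised to around 200 mV to speed sampling, but your effective voltage is 0.87 × 8.5 × 12, or about 89 mV, in every replicate. That is already in the appropriate range, so no additional voltage series is needed. Divide total calcium crossings by total sodium crossings, and state both counts, the concentrations and the voltage. Attach an exact 95% counting interval, which will be wide because the sodium events are few.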